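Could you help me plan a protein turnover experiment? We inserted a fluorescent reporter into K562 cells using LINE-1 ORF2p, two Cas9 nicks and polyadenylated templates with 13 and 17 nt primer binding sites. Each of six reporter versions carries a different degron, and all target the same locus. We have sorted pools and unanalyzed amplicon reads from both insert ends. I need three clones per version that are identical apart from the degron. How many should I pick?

Your junctions form when ORF2p extends a nicked genomic strand along the RNA and the second strand is then primed from the other nick. ORF2p prefers poly(A) and accepts mismatches, so the first strand can apparently start on the tail, adding unwanted sequence. Those cells still fluoresce. With a 13 nt site, about half of first-strand junctions may be faulty while the other end looks nearly perfect.

Before picking, calculate indel-free reads over all quality-passing reads for each junction separately. Make sure your size selection and analysis retain insertions of tens of bases and deletions of 40–80 bp. Compare common errors with the full RNA, looking for A/T runs or a duplicated binding site.

If these dominate, rebuild with both sites near 30 nt, which may give about 80% clean reads at similar efficiency. Going to 50 nt can cost efficiency. These figures rest on little evidence, so remeasure both ends.

Then divide three by the product of the two clean fractions for a rough minimum per version. Pick well above that, and confirm your keepers with long reads spanning the insert.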